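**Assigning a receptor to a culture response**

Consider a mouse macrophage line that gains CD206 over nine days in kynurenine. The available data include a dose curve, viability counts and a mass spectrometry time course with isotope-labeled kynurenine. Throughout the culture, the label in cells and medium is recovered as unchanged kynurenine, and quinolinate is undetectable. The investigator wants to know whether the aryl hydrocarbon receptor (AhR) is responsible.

The standard approach is to inhibit the known receptor, which can mislead when cells slowly turn the added compound into an active product. Macrophages that make quinolinate from kynurenine call for an enzyme block and product rescue first.

Here, however, the kynurenine stays intact and no quinolinate appears, so there is no conversion to block. Proceed with receptor testing. Compare vehicle and kynurenine with and without an AhR antagonist, confirm by knockdown, and read CD206 on day nine. Loss of the response in healthy cells supports AhR dependence.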